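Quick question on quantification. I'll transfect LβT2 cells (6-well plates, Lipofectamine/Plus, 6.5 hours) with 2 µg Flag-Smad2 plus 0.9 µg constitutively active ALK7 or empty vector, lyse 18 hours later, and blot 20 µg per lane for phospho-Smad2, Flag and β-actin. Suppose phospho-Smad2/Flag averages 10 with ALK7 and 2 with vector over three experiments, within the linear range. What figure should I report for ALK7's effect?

The main thing that could distort your ratio is endogenous Smad2, which the phospho-antibody detects but anti-Flag does not, and which runs close to the tagged protein. It would have to supply a substantial share of the phospho signal to matter. With 2 µg of expression plasmid, Flag-Smad2 should dominate in the transfected cells, which are also the ones receiving ALK7. Untransfected cells may add some basal signal, making your estimate slightly conservative, so quantify the tagged band alone if the two resolve.

ALK7 could also change how much Flag-Smad2 is expressed, but dividing by Flag accounts for modest differences, and your signals are in the linear range. Actin serves as a loading check and needs no further division. The vector value is a legitimate baseline, since these cells have their own activin signalling.

Report an approximately fivefold increase (10/2) in Smad2 phosphorylation, normalised to Flag-Smad2, with constitutively active ALK7 relative to empty vector. Calculate the ALK7/vector ratio within each experiment and give the mean and spread of those three values, which should come out close to five.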